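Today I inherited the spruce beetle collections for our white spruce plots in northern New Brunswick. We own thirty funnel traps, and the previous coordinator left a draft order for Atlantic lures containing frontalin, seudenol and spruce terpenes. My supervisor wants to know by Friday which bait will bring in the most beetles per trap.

I should start from what these beetles produce, because even the Atlantic lure is a poor match for them. Eastern production points to MCOL and seudenol, so I will order those with spruce terpenes and leave out frontalin. I can hope for roughly four to ten times the catch, though the evidence is geographically narrow. To check it here, I will run randomized blocks containing that blend, the same blend plus frontalin, and the Atlantic lure, keeping terpenes constant. That will also show whether the omission itself helps.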